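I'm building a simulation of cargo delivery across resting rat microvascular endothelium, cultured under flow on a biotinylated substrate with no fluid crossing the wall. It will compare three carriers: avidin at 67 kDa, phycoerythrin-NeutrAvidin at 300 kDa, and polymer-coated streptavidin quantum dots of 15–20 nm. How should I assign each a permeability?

Your list mixes different kinds of material, which makes any single scaling rule risky. A rule describing passage through narrow gaps cannot cover something that avoids them.

Here the proteins use junctions, while the dots appear to traverse cell bodies, possibly owing to their coating. Placing the dots below the large protein would underestimate their apparent permeability more than tenfold, and might eliminate a useful carrier.

Assign routes first, and apply size only within each. Give the proteins a junctional term, starting near 3 × 10⁻⁶ cm/s for avidin and 1 × 10⁻⁶ cm/s for the larger one. Give the dots a separate transcellular term, about four times avidin's. Some of their signal could come from dots lodged in cytoplasm, so keep that value provisional until you have perfused a channel, removed the cells and checked that the fluorescence stays on the substrate.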